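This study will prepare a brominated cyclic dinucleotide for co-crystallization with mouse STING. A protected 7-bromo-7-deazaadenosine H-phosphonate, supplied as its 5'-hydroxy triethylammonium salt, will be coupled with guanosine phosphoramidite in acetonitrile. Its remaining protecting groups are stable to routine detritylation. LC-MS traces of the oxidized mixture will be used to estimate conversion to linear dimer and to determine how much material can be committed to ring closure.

Conversion will be measured on salt that has received dichloroacetic acid and pyridine before coupling. Simply adding activator would risk both monomers, because the corresponding 7-iodo salt dissolves and reacts poorly that way, and neither ethylthiotetrazole nor more pyridinium trifluoroacetate corrects it. Pretreatment gives that compound better solubility and workable coupling. The benefit is established only for the iodide, but the operation is cheap and our bromide tolerates acid, so we adopt it by default.

The salt, in dichloromethane (12 mL/mmol), will be stirred for 10 minutes with 10 equivalents of water and about 9 of dichloroacetic acid (6% in dichloromethane). About 18 equivalents of pyridine will follow, then evaporation and three co-evaporations with anhydrous acetonitrile. We will confirm that the unwashed residue dissolves in dry acetonitrile near 0.4 M.

Coupling will use 1.3 equivalents of amidite, at about 0.1 M H-phosphonate, for 10 minutes at room temperature with no separate activator. After 30 minutes with 3 equivalents of tert-butyl hydroperoxide, we will quantify the dimer and size the ring closure accordingly.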